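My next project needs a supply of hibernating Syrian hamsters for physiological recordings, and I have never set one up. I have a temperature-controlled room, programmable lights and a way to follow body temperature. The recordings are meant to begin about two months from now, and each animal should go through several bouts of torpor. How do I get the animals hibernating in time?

My first instinct is to turn down the temperature, shorten the day and wait. That takes about three months in this species, so I would miss the date. I need to plan the feeding too. With three weeks of cold and short days and then a stepped cut in food, almost all hamsters begin about a month after going into the cold. The shortage is likely to be what sets them off, but that isn't settled.

Can my recordings tolerate underfed animals? If hunger would distort them, or if I cared about spontaneous onset, I'd feed normally and move the date. I only need torpor bouts, so I can try the faster route. Its timing is known for a single outbred stock, which is why I'll begin with a pilot and alter none of its parts.

Before any animal is cooled, I'll write down when we warm and refeed it, because a hamster that fails to arouse can die. The room will be at 5 °C with 8 hours of light for the first three weeks and will stay that way. At that point I'll choose animals of about 115–135 g, as those beyond 140 g often hibernate poorly. I'll pair them by weight and randomly leave one of each pair on unlimited food. Its partner gets 10 g, then 5 g the next day, then 3 g a day. Everyone gets chow. Sunflower seeds are an option, but they hold more energy, so I won't swap between them.

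From the first ration, I'll log core temperature every 90 minutes for three to four weeks. I'll mark first entry and repeated unaided rewarming separately, and I won't treat 3 g as a proven ration for a whole season.

A head start in the rationed animals confirms the trigger. Two equally early groups point to my hamsters or housing, and no onset means the schedule hasn't carried over. If they go down early and keep coming back up, I'll use it for the recordings.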